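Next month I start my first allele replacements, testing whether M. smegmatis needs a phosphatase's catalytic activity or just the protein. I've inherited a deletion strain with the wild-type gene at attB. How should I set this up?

Use L5 plasmid swapping. Build wild-type, catalytically dead and empty versions of an integrase-carrying attB vector with a different marker from the resident one, keeping promoter and tag identical. Mutate the nucleophile or a metal-binding residue, depending on the family, and ideally make two different mutants.

Verify the inherited strain, then electroporate about 200 ng of each, recover for three to four hours and select only for the incoming marker. Keep plates a week for slow growers. Patch for loss of the old marker and sequence the allele, because retained wild type can fake rescue.

Run the empty and wild-type swaps first, since even a gene that would only delete with a second copy present can be dispensable. If both swap readily, confirm the null and find a phenotype to score rescue against.

If the dead allele rescues and empty vector doesn't, the protein alone suffices. If it shares the empty vector's defect, activity matters, provided a western shows it's stable (use a merodiploid if the swap is lethal).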